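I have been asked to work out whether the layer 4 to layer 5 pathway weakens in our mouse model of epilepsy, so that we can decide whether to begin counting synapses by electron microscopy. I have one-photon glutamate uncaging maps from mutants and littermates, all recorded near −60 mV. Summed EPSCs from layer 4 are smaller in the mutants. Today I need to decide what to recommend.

A smaller sum could mean fewer synapses, but it could also mean fewer presynaptic spikes. Each flash recruits parvalbumin (PV) interneurons, whose early firing probably holds back their excitatory neighbors. If that inhibition is stronger in mutants, I could get this picture with unchanged wiring. My holding potential does nothing about it, and a GABA-A blocker would make the slices epileptiform.

So I need both genotypes on a PV-Cre background, injected with Cre-dependent eNpHR3.0 2–4 weeks before recording. I will verify comparable expression across the grid and find a 593 nm intensity that abolishes evoked PV spikes. Each cell gets two maps, one with yellow light from 7 ms before until 60 ms after every flash and one without. I will total EPSCs with onsets at 3–25 ms and subtract spontaneous rate × mean amplitude × 22 ms.

The supporting evidence is slim, so I want layer-by-layer ratios for each genotype. If silencing closes the gap, I will suspect inhibition. If the gap persists, microscopy is easier to justify, although some inhibition will remain.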